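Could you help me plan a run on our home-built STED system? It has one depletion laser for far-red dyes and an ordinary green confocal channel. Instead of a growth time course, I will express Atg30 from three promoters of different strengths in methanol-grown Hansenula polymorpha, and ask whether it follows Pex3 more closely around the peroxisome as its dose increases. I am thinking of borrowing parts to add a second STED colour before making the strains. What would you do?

Your present instrument already suits the arrangement I would start with. In this yeast, Atg30-Halo is very faint in STED and remains sparse when its level rises, although you can see its general location. Noise weakens correlations, so a promoter series could give an apparent trend in colocalisation merely by changing the signal.

Make all three strains with Pex3-Halo and Atg30-GFP. Stain Pex3 with silicon rhodamine for your STED channel and collect confocal GFP simultaneously. Fit a circle to each ring, sample along it with a GFP band twice the width of the Pex3 band, and smooth with a moving average. Calculate r per peroxisome and plot it against measured Atg30 intensity, since dim GFP is subject to noise too. Your conclusions will apply at confocal resolution.

I can't tell you how Atg30 will image under your particular promoters. Should you later want STED profiles of it, image fixed cells of the weakest-expressing strain twice, and treat profiles that don't repeat as too noisy to correlate. For now, leave the optics alone and build the GFP strains.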